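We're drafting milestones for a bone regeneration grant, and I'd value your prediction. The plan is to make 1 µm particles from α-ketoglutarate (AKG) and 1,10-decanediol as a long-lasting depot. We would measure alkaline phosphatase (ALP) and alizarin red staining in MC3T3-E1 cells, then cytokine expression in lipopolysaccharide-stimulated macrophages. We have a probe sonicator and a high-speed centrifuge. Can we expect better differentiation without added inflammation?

I wouldn't promise either with that polymer. Decanediol particles can markedly reduce ALP in these cells and can increase cytokine expression in stimulated macrophages. With 1,8-octanediol, ALP rises and cytokines change little. The ALP loss may come from released decanediol, which impairs proliferation in free form, but intact particles or synthesis residues could also explain it. Here is the plan I would submit.

1. Heat 1 g of AKG and 1 g of octanediol at 120 °C for 36 hours, stirring under vacuum. For stronger ALP and mineralization, include 1 g of 6 kDa polyethylene glycol (PEG). An excess makes the polymer water-soluble.
2. Purify by precipitation, going from dichloromethane into methanol without PEG, or from methanol into water with it.
3. Add 50 mg of polymer in 1 mL of dichloromethane to 10 mL of 2% polyvinyl alcohol, and sonicate with the probe for 2 minutes. Evaporate the solvent by stirring overnight in 50 mL of 1% polyvinyl alcohol. Spin at 16,000 × g and wash.
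4. Find your dose in 24-well plates, centering on 20 µg per well, or 30 µg for the PEG copolymer.
5. To keep decanediol in contention, test its particles beside octanediol particles of matching size at 20, 60 and 120 µg/mL. Use untreated cells, PLGA particles and free diol at the full-hydrolysis concentration as controls. On day 7, determine viability and ALP per cell.
6. Take promising formulations into your alizarin red and macrophage assays.

Purity could alter the outcome, so if decanediol does harm only in particle form, repurify and try again. Drop it if the harm remains or the free diol is damaging too. Should it equal octanediol in viability and function, you can select on release, which you would need to measure because the difference in duration isn't established. Write the milestones around octanediol.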